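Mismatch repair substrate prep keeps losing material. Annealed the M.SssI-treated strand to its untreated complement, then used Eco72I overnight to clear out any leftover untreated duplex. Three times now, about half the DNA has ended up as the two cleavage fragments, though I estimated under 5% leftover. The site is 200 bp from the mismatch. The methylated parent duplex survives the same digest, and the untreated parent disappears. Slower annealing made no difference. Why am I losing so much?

Most likely Eco72I is cutting your intended product. The annealed duplex is methylated on only one strand, which only partly protects the site, so an overnight digest can easily take half. Your parent duplex survives because both strands are methylated. Slower annealing won't prevent this, and neither will methylating the other strand instead. The less likely cause is more untreated duplex than you estimated, particularly if you melt and reanneal two double-stranded parents, where an equal mix gives about 25%.

A small time course will separate these. Digest the annealed prep and both parents at the same DNA concentration, using about 2 units per µg, and sample at 0, 5, 15, 30, 60 and 120 minutes and overnight, stopping with EDTA and SDS. Cleavage that keeps climbing after the untreated parent has gone means you are losing hemimethylated product. A quick burst followed by a plateau that fresh enzyme doesn't shift points to untreated duplex, so you would need to improve the strand purification or input ratio.

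How much product a shorter digest will spare depends on your substrate and enzyme dose. If the rates are well separated, use the shortest digest that clears the untreated control, then stop it immediately and gel purify the full-length band. Keep the enzyme and DNA concentrations the same when scaling up.

If there is no useful window, I would drop the digest, since under 5% homoduplex is tolerable in many repair assays if you measure the background with a no-extract control. For cleaner material, remove the unwanted strand before annealing, using lambda exonuclease on a 5′-phosphorylated strand or streptavidin capture of a biotinylated one. You could also Dam-methylate the treated parent and clean up with MboI, which cuts unmethylated GATC sites but spares hemimethylated ones. That needs a complement free of Dam methylation, and it will introduce a strand signal if your assay contains MutH.

If Eco72I is also part of your repair readout, check that step too, because the same cleavage would raise your background.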